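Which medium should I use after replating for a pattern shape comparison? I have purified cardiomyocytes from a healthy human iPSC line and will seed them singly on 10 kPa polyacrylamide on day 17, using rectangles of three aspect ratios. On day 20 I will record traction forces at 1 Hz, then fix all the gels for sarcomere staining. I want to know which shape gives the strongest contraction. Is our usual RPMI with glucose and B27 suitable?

**Best answer:** Yes, your usual medium will do.

The choice becomes important when single cardiomyocytes must last for weeks on a gel. Cells returned to glucose after lactate purification are bigger and stronger at day 20, but they tend to weaken and die sooner afterwards, especially on stiff substrates. For tracking through day 40, I would tell you to leave them in the glucose-free lactate medium, with no recovery step.

You are fixing everything on day 20, so your experiment finishes before that decline matters. Replate as you normally do, give all three shapes the same medium, and confirm that each cell follows the 1 Hz stimulus. Compare the shapes by geometric mean force, since forces are roughly lognormal. Name the medium in your methods, because it affects both cell size and absolute force.

If you later add older time points, bear in mind that the evidence for lactate is narrow and other labs report mixed results. Check it by carrying your own line in both media to the last day you would need.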